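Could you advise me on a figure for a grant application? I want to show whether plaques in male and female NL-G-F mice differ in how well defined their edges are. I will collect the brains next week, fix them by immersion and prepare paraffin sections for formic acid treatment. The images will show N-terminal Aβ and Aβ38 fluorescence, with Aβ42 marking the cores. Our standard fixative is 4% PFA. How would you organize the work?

Split every saline-perfused brain, putting one hemisphere in 4% PFA and the other in Bouin's, whose picric acid is explosive when dry. In this line, PFA gives diffuse Aβ38 and N-terminal halos while Bouin's gives compact plaques, so your standard protocol alone would hide how much the edges depend on fixation. Embed, retrieve, stain and image both halves identically, then compare them within each mouse. Nobody knows which appearance is native. If the halves differ, say so in the legend, use Bouin's for compact outlines, and compare the sexes only within one fixative.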